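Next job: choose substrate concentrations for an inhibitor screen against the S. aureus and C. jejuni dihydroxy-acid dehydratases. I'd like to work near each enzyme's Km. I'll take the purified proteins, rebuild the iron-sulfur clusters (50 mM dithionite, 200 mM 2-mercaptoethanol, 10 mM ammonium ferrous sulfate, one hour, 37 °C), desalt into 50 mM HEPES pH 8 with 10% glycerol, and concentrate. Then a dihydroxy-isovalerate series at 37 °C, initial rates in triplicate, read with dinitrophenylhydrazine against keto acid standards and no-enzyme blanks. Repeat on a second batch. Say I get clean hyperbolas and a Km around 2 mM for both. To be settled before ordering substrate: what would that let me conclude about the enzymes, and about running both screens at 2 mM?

Let's start with the harsh-looking step. Could all that reductant and iron change the active site and distort Km? These enzymes need their clusters to work, and we remove the reagents before assaying. Incomplete rebuilding mostly leaves inactive protein, which lowers Vmax without moving Km. To mislead us, we'd need an altered but active form dominating turnover in both batches, with a Km shifted severalfold. Clean hyperbolas don't exclude that, but nothing suggests it, and we'll be screening the same preparation anyway.

Next, how much does the exact value matter? If the true Km were anywhere from 1 to 4 mM, 2 mM would still give us one-third to two-thirds of Vmax, which is fine for screening.

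So we can conclude that the two reconstituted enzymes have similar apparent Km values under these conditions, though that doesn't establish equal binding affinity, turnover or inhibitor sensitivity. Running both screens at 2 mM is sensible. Each will be about half-saturated, and a simple competitive inhibitor should give an IC50 near twice its Ki. We order the same stereochemical form of substrate used for the kinetics, keep the buffer and magnesium the same, and set each enzyme's amount to stay in the linear range.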